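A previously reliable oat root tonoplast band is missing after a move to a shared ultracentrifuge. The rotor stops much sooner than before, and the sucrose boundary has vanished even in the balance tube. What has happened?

The shared centrifuge is almost certainly braking too hard. Abrupt deceleration, particularly over the last few thousand rpm, swirls the layers together and disperses the band. Losing the boundary in the balance tube shows that your roots aren't to blame.

Select the slowest deceleration or no brake, and use slow acceleration too, since a fast start can also mix the layers. Allow extra time in your booking, as coasting can take half an hour or considerably longer. A program that brakes at high speed and then coasts is a good compromise. Check the settings every run, because you may inherit the last user's.

Before using more tissue, spin two balanced dummy gradients with a little dye in one layer. Mark the boundaries and inspect them just before loading, in case carrying them to the new machine is disturbing them. If they survive a gentle run, go ahead with the prep. If they still mix, confirm that you're using a swinging-bucket rotor with freely pivoting buckets, remake the sucrose solutions, and ask the facility to check for vibration. If the rotor has changed, match the old g-force rather than the rpm.

If you still have the mixed sample, fresh and cold, dilute it about fourfold, pellet it at 100,000 × g for 45 minutes and load it onto a new gradient.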